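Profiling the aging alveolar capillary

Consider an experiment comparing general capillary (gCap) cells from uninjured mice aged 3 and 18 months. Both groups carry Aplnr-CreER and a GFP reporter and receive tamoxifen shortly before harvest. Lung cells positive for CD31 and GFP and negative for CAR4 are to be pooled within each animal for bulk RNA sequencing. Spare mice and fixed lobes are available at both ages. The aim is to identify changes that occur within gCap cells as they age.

This gate yields a gCap-enriched mixture. Arteries and veins, large ones included, account for approximately 4% of labeled cells in tissue, although very small vessels may be missed and sorted purity has not been established. An age-related shift in that share would resemble regulation. CAR4 exclusion only removes aerocytes, which are scarcely labeled, and Gpihbp1 is shared by labeled venules.

Run a pilot at each age. From viable CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets, define a candidate CD157⁻ Kit-high fraction using fluorescence-minus-one controls. Collect it alongside the parent and rejected cells. Validate it by loss of arterial and venous transcripts independent of the stains, including Gja5 and Amigo2, and restrict the gate until there is no further loss or too little material.

Interpret the older samples with care. Aged gCap cells can themselves upregulate Slc6a2 and Vwf, so neither transcript alone demonstrates contamination. Examine several other venous markers, and locate these two transcripts in the age-matched lobes. Where separation remains doubtful, sequence single cells and compare computationally selected gCap cells.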